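Weeks after receiving the gene for a sensitive calcium indicator, a mouse may start having seizures. Strongly expressed in the dentate gyrus, the indicator makes normally quiet neurons more excitable, possibly by binding their calcium. You could watch activity climb and mistake it for learning.

In slices of rat brain, the error can run the other way. Pipettes used to test whether neurons are connected can miss many connections, possibly because nucleotides leaking from their tips suppress transmission. The recordings look perfectly clean. Either way, the observer has supplied part of the biology.

Take that thought into a growth chamber.

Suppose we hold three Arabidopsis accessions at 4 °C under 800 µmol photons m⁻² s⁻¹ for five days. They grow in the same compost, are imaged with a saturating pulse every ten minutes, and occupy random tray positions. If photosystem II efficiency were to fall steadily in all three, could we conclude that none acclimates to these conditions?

Notice that all three get the same probe, aimed at the machinery we are judging. When a probe disturbs its target, agreement between groups offers no protection, since they all share the disturbance. Here the flash is our indicator or pipette, and the photosystems are our neurons. Repeated flooding of electron carriers, while cold slows repair, may build up damage and conceal real acclimation. So we could conclude only that efficiency falls under cold, bright light and this schedule together.

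You may object that the flashes add hardly any light. Even so, measuring more often than hourly can substantially inhibit chilled Arabidopsis, although that observation is preliminary and my explanation unproven. Start with readings 60 minutes apart. Hold any daytime dark relaxation near two minutes, as more can be stressful too. Include plants measured only before dawn, compare Fv/Fm each morning and operating efficiency once at the end, and widen the spacing if the regularly flashed plants do worse.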